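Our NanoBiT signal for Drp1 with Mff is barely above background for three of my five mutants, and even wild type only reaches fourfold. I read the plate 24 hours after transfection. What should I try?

I would optimise the wild-type pair first, because a fourfold window is too narrow to distinguish weak binders from dead ones. Tag placement and expression level are the likeliest limits.

- Tag Mff at its N terminus, since its C terminus anchors it in the membrane. Try LgBiT and SmBiT there, each against Drp1 carrying the other fragment at either end.
- Titrate each plasmid from about 5 to 50 ng per well of a 96-well plate. Excess raises background, so use the weak HSV-TK promoter if you are currently using CMV.
- Use Drp1 knockout cells if available, because endogenous Drp1 competes for Mff and co-assembles with your mutants.
- Check your background control. An unrelated outer membrane protein carrying the same fragment is the fairest comparison.

Reading at 24 hours is normal. Switch to Opti-MEM before adding substrate and follow the signal for 20 to 30 minutes at a steady temperature.

Meanwhile, blot all five mutants beside wild type, which is the quickest way to spot poor expression. If the three weak ones express normally, their loss may be real. Mff prefers assembled Drp1, so stalk mutations can abolish signal without touching the binding site, and a Drp1-Drp1 NanoBiT pair will help reveal that. A mutation might also weaken binding by raising inhibitory phosphorylation, so before calling it a lost contact, blot for phospho-Ser637 (check your isoform's numbering). If that is raised, add S637A and see whether the signal recovers to that of S637A alone. Should the window stay narrow, score mitochondrial recruitment and rescue of fission in knockout cells instead.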